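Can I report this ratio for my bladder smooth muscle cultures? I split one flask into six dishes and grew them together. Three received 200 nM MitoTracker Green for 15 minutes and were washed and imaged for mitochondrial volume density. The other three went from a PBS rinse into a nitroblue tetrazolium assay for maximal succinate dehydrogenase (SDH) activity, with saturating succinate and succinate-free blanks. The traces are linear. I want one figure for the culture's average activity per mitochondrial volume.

Best answer: Hastily marking these rates as underestimates would discredit sound data. MitoTracker Green can lower SDH activity, even after washing, when the assayed cells have themselves been stained. Your dye went into different dishes, so it never reached the enzyme you measured.

Go ahead as planned. Subtract the succinate-free slope from each optical density slope per minute, then divide by 26,478 M⁻¹ cm⁻¹ and by the path length in centimetres. Divide the mean rate by the mean volume density. Report this as a ratio of population averages, which is what you wanted.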